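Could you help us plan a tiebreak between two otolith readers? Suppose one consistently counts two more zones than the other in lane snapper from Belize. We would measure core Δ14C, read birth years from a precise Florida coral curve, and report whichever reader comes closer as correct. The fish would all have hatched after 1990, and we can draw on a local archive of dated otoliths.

You could end up rewarding an undercount. A precise coral curve can lie above local fish and yield ages that are too low, so check for that in Belize.

Analyse 8 to 10 archived age-0 otoliths and adult edges across the hatch years, dating each to its growth midpoint. Divide their mean departure from the curve, with confidence limits, by the absolute slope.

Beforehand, you could safely write, "This reader agrees better with Florida coral." Writing "This reader is correct" would overreach. Name a winner only against a reference that local samples match within about a year, with no trend.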